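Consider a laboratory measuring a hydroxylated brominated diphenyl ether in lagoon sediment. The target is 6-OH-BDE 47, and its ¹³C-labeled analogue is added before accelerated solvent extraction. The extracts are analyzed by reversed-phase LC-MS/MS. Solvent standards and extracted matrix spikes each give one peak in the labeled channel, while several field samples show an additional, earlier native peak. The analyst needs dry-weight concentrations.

The natural first choice is to integrate only the native peak that coelutes with the label, and here that is correct. Adding an earlier peak is warranted when analyte and label both convert into it, as happens with 6'-OH-BDE 100. This target is another congener, and its extracted label shows no product. Exclude the extra peak, check the confirmation transition and divide the target's area by the label's area. Convert this to an amount ratio using the calibration line, multiply by label added and divide by dry mass.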